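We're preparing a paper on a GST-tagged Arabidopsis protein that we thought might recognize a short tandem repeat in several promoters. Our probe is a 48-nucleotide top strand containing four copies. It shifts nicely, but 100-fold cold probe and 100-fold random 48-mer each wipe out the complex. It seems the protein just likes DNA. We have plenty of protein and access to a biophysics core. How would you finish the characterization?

I would hold off on that conclusion, because a strongly selective protein can give this gel. With limiting protein and saturating probe, the fraction of shift left is about 1/(1 + x/r), where x is fold excess and r is the competitor's dissociation constant (Kd) divided by the probe's. Even a twentyfold weaker competitor would leave only a sixth at your dose. You also haven't offered the bottom strand, which could be the preferred target.

1. Order the top strand, bottom strand and duplex, each with a scrambled control of the same length and composition. This matters most, since you can only find a preference for DNA you include.
2. Add versions with different copy numbers, all 48 nucleotides long, to find where binding levels off. A lone copy could give a false negative.
3. Have the core measure binding by surface plasmon resonance. Capture biotinylated DNAs at equal, low density, around 60 response units. Run a blank, then 50, 100, 200, 400 and 800 nM protein, with three minutes of association and ten of dissociation. Move the range as needed to bracket each Kd.
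4. Fit equilibrium responses to R = Rmax × P/(Kd + P), where P is protein concentration and Rmax is the saturating response. If simple kinetics fit, Kd = koff/kon also works. Report ratios of apparent Kd values, since repeats offer several sites. For binding too weak to fit, give only a lower bound on Kd.
5. Confirm that GST alone does not bind and that a binding-site mutant, if you have one, binds less.
6. If sensor and gel disagree, rerun the gel with the tightest-binding DNA, subsaturating protein and graded competitor doses. Buffer and immobilization could contribute to a mismatch.

There is little evidence on how often this pattern conceals a preference, and similar affinities would support your reading for these sequences. For now, say that it binds DNA, including excess unrelated DNA, with preference undetermined. Promoter targeting in plants would need separate evidence.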